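Complementation is meant to prove that a missing gene explains a mutant's defect. When sugar switches on the replacement gene in a bacterial metabolic mutant, however, the sugar alone may repair the defect, probably through a metabolic bypass in the case of galactose.

Gene silencing has a comparable weakness. In fly neurons, silencing RNAs raise the activity of the energy sensor AMPK even without a target, perhaps by engaging the silencing apparatus. In both cases, an untreated control hides what the procedure itself contributes.

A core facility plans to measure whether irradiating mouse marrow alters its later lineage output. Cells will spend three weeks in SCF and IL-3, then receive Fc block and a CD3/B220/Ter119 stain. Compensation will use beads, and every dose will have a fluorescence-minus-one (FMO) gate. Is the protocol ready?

The FMO is likewise untreated in the channel that matters. Adding antibody, like adding sugar or RNA, can have an effect without the intended target. Lineage output will read high, and radiation effects on cell composition could masquerade as lymphoid or erythroid differentiation.

The protocol needs two additions, because mast cells accumulate by three weeks and bind antibodies nonspecifically, lying dimly above the FMO boundary. Include heparin with the Fc block in all tubes, titrated to spare true positives in fresh marrow. Then, for every dose, set the gate above the dim population in a fully stained tube whose lineage antibodies are replaced by controls of identical isotype, fluorochrome and concentration.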